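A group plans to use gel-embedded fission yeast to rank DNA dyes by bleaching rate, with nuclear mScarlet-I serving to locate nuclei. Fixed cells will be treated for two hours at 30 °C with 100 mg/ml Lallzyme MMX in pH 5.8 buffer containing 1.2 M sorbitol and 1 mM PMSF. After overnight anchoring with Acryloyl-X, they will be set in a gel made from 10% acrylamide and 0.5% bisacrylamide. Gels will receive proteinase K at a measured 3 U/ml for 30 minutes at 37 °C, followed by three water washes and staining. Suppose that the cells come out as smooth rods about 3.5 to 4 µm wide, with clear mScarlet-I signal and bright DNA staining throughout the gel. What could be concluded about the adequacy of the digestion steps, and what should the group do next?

My first temptation is to read smooth rods as evidence of complete digestion, because the recipe resembles expansion microscopy, where leftover wall can distort cells. But that test depends on the gel pulling against the wall. This gel has no acrylate or other charged monomer, and its crosslinker makes up 0.5/10.5, or nearly 5%, of the monomer. I expect little swelling in water.

Fission yeast are already about 3.5 to 4 µm wide, so these cells are essentially native size. An intact wall would give that result, and so would a fully digested cell held in this gel. I therefore cannot read the lack of enlargement as failed digestion either.

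Does the fluorescence tell me more? Folded fluorescent proteins are fairly resistant to proteinase K, so mScarlet-I could survive either slight or substantial proteolysis. Small DNA dyes can enter fixed yeast with their walls intact, so bright staining does not demonstrate wall removal. PMSF carryover is an unlikely problem after overnight incubation and solution changes, while the measured protease activity shows that the enzyme works, without showing that it reached the cell interior.

I then ask whether the group needs complete digestion at all. Ranking bleaching requires immobilized cells, identifiable nuclei and dye reaching the DNA. Taking staining throughout the gel to mean stained nuclei at all depths, they have those things. Residual protein might influence dye binding, so the ranking will apply to this preparation, but harsher digestion would risk the nuclear marker for no evident gain.

I am confident that the extent of digestion is undetermined, and fairly confident that the preparation is adequate for this purpose. The group should keep the protocol and proceed to the bleaching comparison under matched conditions. My one precaution is to locate nuclei with minimal light, since exciting mScarlet-I could prebleach some dyes.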